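Dear colleague,

What does a symmetrical peak prove? When antibody fragments are purified from bovine plasma, bovine light chains of nearly the same size can emerge from the sizing column with them. The trace looks pure until a high-resolution gel shows two species. Any separation can merge things that are alike in the property it sorts by, and we tend to name the result after what we wanted.

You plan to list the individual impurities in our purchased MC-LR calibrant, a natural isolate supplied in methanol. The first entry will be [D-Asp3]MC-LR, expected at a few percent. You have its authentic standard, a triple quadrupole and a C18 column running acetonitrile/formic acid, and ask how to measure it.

Your C18 peak could be as crowded as that sizing peak. If so, your list would overstate one impurity and omit others.

Natural MC-LR can carry dmAdda isomers, missing a methyl from the Adda backbone. They share your analyte's precursor, can coelute with it, and yield the popular fragments 135.1 and 213.1, so even the ion ratio can pass.

You need no gel or collected fractions, because fragmentation can locate the missing methyl. Quantify on 981.5 → 539.3 and qualify on 375.2. Make sure the peak is clear of [Dha7]MC-LR, which gives 539.3 at MC-LR's retention time. Acquire 553.3, 361.2 and 585.3 as well, and if they peak together under your analyte, enter dmAdda variants separately as tentatively identified impurities.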